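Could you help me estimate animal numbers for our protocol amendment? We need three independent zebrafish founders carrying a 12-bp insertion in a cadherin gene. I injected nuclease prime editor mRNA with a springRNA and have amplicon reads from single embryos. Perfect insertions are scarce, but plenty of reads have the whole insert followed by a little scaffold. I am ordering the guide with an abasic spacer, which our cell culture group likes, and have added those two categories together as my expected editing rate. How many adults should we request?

Redo the forecast before requesting animals. In zebrafish embryos, the spacer reduces scaffold copying, but those alleles do not detectably become exact ones as they can in human cells. Assume your present exact rate will persist. Your best prospect of a severalfold increase is a homology arm, which probably aligns the second junction by annealing.

1. Design a pegRNA. Follow the scaffold with about 13 nt of homology template, the reverse complement of your insert, and a 10–13 nt primer-binding site. The template and binding site are reverse complements of the PAM-containing strand immediately downstream and upstream of the cut, respectively. Start short, since longer extensions can lower yield.

2. Order end-protected synthetic guides. For twelve bases, try ribonucleoprotein first, as it may outperform mRNA. Inject at the one-cell stage and incubate at 32°C.

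3. Sequence about ten embryos individually per design, with your current guide alongside. Evidence comes from few loci and leaves room for a modest spacer benefit, so include that version if you want to check.

4. Sort reads into exact, imprecise insertion, indel only and unedited. Choose by yield, which is exact reads over all reads. Precision, which is exact reads over edited reads, can rise merely because faulty edits become rarer.

5. Raise fish from the design with the highest yield. Outcross the first adults and sequence their offspring, since embryo read fractions are not transmission rates. A founder may transmit to only a small minority. Screening 60 offspring gives about a 95% chance of detecting 5% transmission.

6. Divide three by the fraction of adults that transmit to estimate how many you must screen on average, then add a margin for chance and rearing losses.

I would request animals in stages, with the final number set after those first crosses.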